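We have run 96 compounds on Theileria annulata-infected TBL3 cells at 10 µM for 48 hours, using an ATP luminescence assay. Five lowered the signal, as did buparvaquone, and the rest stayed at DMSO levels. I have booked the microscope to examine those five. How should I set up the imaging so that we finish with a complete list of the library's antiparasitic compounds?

Extend the booking to cover all 96. ATP mainly reports on the leukocytes, which can keep multiplying for days after losing about as much parasite as buparvaquone would remove. Your strongest compound could be among the other 91.

Keep your dose and timing, and include DMSO and 50 ng/mL buparvaquone. Stain with DAPI and an antibody to H3K18me1, which marks parasite nuclei. In three experiments, record host numbers and count parasite nuclei in at least 50 cells per condition. Avoid scoring percent infected, because a cell with a shrunken schizont still counts as positive.

Calculate 1 − (treated nuclei per cell / DMSO nuclei per cell), and accept reductions more than three standard deviations from the DMSO controls. Only then consult host counts. Normal numbers indicate a host-sparing hit, while reduced numbers call for a toxicity test on uninfected cells. Your original five may simply be toxic to leukocytes.

Retest hits at lower doses and in another infected line, checking by DAPI that the parasite has diminished along with the antibody signal. List anything left unimaged as "antiparasitic activity not determined."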